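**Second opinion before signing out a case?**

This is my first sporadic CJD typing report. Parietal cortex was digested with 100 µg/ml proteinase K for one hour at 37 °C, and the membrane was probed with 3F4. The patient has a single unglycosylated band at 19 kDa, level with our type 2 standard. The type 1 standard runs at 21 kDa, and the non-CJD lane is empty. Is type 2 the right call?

**Best answer:** Your use of 3F4 after 100 µg/ml proteinase K is what makes this straightforward. Those are conventional, stringent typing conditions, and type 2 is the right call.

A 19 kDa band deserves suspicion when it comes from 1E4 after a mild digest of around 5–10 µg/ml. In that setting, type 1 material or protease-sensitive abnormal PrP can imitate type 2, and you have to see which band survives above 25 µg/ml. Your band has already survived four times that dose, and the artifact has not been shown for stringent digestion with 3F4.

The standards back this up. The type 1 lane shows that your gel separates 21 from 19 kDa, while the empty non-CJD lane shows that normal PrP was cleared. You have no need for an extra dose series.

Sign it out as "PrP^Sc type 2 in parietal cortex," and list the fragment size, antibody and digestion conditions. If the report also requires the full molecular subtype, combine this result with the codon 129 genotype and the histology as usual.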